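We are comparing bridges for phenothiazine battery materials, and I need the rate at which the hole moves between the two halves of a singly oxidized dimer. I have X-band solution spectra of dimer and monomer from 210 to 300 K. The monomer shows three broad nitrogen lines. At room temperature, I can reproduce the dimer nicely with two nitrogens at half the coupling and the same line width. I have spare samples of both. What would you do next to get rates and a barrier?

Measure the proton couplings hidden in those broad lines by ENDOR, because they need to be exchanged along with the nitrogen. Hopping narrows their contribution by up to √2, while a finite hopping rate adds broadening. These effects can cancel, so your nice fit proves neither negligible protons nor fast-limit exchange. A nitrogen-only exchange model may fit poorly or overestimate the rate.

1. Make sure your monomer includes the bridge, and fit its nitrogen coupling.
2. Record frozen-solution ¹H ENDOR of both compounds, for example Q-band Mims at 80 K. Matching spectra support transferring the monomer's couplings.
3. Simulate the ENDOR from DFT couplings before trusting them, since DFT can put too much spin on the bridge. If they disagree, fit the fraction of spin on the core, preserve the pattern within each fragment, and recalculate the tensors with distributed point dipoles. Those are traceless, so add contact terms, such as rescaled DFT values.
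4. Put the largest isotropic proton couplings into a two-site model alongside nitrogen. Each nucleus couples only while the hole is on its side.
5. At every temperature, refit the monomer's residual width with this model at negligible exchange. Keeping the old width would count the protons twice.
6. Fix those widths and fit only the rate, k, to the dimer. Quote the range that keeps the root-mean-square deviation within 5% of its minimum.

Before plotting ln(k/T) against 1/T for the barrier, measure a fully delocalized dimer of similar size and drop any temperatures where slow tumbling broadens it. Also compare your monomer and dimer near-infrared bands. EPR narrowing alone cannot distinguish hopping from coherent delocalization, where this model does not apply.

The evidence for this procedure is thin, and the cancellation and bias direction are inferred from theory. Fit with and without protons to see how much your own rates move.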